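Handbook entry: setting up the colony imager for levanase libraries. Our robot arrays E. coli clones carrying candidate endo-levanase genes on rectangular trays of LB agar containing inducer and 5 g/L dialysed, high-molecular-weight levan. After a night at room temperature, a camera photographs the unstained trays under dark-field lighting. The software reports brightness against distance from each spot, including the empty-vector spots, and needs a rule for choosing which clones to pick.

1. Flag rings that are either brighter or darker than the agar around empty-vector spots. Partial digestion can make levan cloudier, and hence brighter in dark field, so selecting only dark, cleared rings can discard very active clones.
2. Store cloudy and clear widths separately. Concentrated enzyme can give a clear centre with a turbid rim, and averaging could cancel them out.
3. Cut plugs under the growth, in each zone, at its edge, far away and beside controls, because brightness cannot identify products.
4. Melt them at 100°C and load 0.5 µL on silica for thin-layer chromatography, with levan, fructose, sucrose, 1-kestose and nystose as references.
5. Develop twice in chloroform, methanol and water (90:65:15) in a fume hood. To reveal the sugars, dip in water-saturated butanol containing 3% urea and 1 M phosphoric acid, then heat for 10 minutes at 120°C.
6. Accept clones whose oligosaccharide ladder is absent from distant and control plugs, since this supports endo-cleavage.
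7. Check one pilot tray this way before saving the rule, because evidence for these appearances is narrow.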